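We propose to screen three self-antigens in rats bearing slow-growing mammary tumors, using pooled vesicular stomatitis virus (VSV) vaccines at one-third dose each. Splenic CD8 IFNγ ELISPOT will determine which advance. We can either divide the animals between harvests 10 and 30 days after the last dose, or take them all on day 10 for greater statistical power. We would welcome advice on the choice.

The second design stakes everything on one date, taken from a faster process than the one under study. Whatever develops gradually is then liable to be recorded as absent, however precisely it is measured. Phage selections have this trouble: rare sugar-binding clones can gain ground with every round and still be too scarce to find after the customary three.

Day 10 comes from antiviral immunity, and self-reactive cells may be your slowly accumulating clones. Larger groups could simply make you more confident in rejecting a good antigen.

I recommend the divided design. In mice, on evidence from one antigen, the CD8 response to a VSV-encoded self-antigen can climb during the expected contraction, turning a day 10 negative at pooled dose into a day 30 positive. Rats may differ, and your two harvests should show whether they do. Allocate animals beforehand, record deaths, and include dose-matched irrelevant-antigen controls on both dates. Let day 30 decide, and test negatives separately at full dose before abandoning them.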